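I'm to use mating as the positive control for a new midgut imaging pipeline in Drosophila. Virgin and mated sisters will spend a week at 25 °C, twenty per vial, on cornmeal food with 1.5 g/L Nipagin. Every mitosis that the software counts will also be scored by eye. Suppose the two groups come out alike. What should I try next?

The software would be everyone's first suspect, but scoring by eye already covers that. I'm more interested in the way my treatment changes the housing as well as the animal. When occupants alter their surroundings, containers that start identical drift apart, and the control can pick up a stimulus of its own.

Here only the mated females will have larvae. Virgin vials can grow microbial slime even on preserved food, probably because nothing churns the surface. Microbial stress makes gut stem cells divide, so my negative control could climb to meet my positive one. I might then abandon a perfectly responsive strain.

So I'll look first at the absolute counts, to see whether virgins are high or mated females low, and inspect virgin food daily for a glossy or sticky film. If there is film, I'll repeat with both groups on both the original food and food with 3 g/L Nipagin, matching the solvent and changing the latter vials every day or two. That dose is a starting point, so I'll check that surfaces stay clean and that survival and laying are normal. If slime was hiding the response, virgin counts should fall and a gap should open. If both groups stay low on clean food, I'll turn to mating success, sampling time and strain.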